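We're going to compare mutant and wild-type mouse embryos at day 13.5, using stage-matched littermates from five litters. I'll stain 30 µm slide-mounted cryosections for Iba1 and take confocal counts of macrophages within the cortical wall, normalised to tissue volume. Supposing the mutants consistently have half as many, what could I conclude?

Many would first worry about developmental age, but your stage matching deals with that. The other question is whether cells could disappear during handling, as poorly anchored material does when liquids pass over it. In these brains, cryosections shed macrophages from the ventricular surface and leave them on the glass, so a low surface count can be an artefact.

That happens because those cells have no tissue around them. Yours are enclosed within the wall, where cryosections work well and re-embedding thick slices in agarose is unnecessary.

You could conclude that the mutant wall has about half the density of Iba1-positive macrophages, although the count wouldn't tell you why. Section and stain as planned, sample equivalent cortical levels, and report one density per embryo, accounting for litter in the comparison.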